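The protein DIAP1 is used to block cell death in fly gut stem cells, to learn whether a shape defect persists without it. For unknown reasons, it can also enlarge the cells. Larger cells have more convoluted edges, so size alone can make the defect seem to persist.

Picture memory tests have a comparable problem. Calling a near copy "new" is counted as detecting a change, although someone who never recalls the original answers identically. In both assays, a group can score higher for a reason the experimenter never meant to measure.

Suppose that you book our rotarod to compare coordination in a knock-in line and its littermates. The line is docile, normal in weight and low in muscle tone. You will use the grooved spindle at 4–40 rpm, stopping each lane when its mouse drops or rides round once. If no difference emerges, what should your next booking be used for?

Before switching to falls alone, consider what else would enter the score. Hanging on lengthens latency, much as size increases convolution and forgetting increases correct rejections. Your controls may hang on longer, and would then be judged better coordinated without walking any better.

Yet holding on may be exactly where your line is affected, and your first protocol cuts that phase off. As memory researchers do by adding a "similar" answer, give the two routes separate scores. Film the next session, let trials run to a fall or 300 seconds, and log the first passive rotation, total time and rotation count. Earlier first rotations in the knock-ins would fit impaired coordination. If only the later time and rotation count drop, report a probable difference in holding on, and book a wire-hang test before claiming weakness.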